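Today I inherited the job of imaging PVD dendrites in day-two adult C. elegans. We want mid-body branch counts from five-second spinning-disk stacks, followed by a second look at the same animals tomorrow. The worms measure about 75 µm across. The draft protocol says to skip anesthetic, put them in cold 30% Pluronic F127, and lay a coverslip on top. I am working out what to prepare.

These are adults, and nothing in the draft presses them against the glass. Gel alone holds larvae, but my animals would roll and crawl some 120 µm during a stack, scrambling the branches. A cautious 40 µm gap would still leave around 25 µm. To reach 1–2 µm, I need them at half their thickness or a little less.

I will use 30 µm polystyrene beads, giving a compression of 1 − 30/75 = 0.6. I will mix them into the F127 at 4°C, apply it around worms in 10 µL of buffer, and coat the coverslip. Then I will press evenly down to one bead layer within two minutes and let it set.

Success varies from lab to lab, so I will first track branch points every five seconds in several worms. Tens of microns would suggest too wide a gap.

Ten minutes should be well tolerated, after which I will release them with buffer. Subtle neuronal effects are untested, so tomorrow I will also image previously unmounted siblings.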